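Measuring how much of a developing fly wing is occupied by slow-growing cells is meant to show how badly they lose to their neighbors. For unknown reasons, they cover less in males. A batch with extra females can therefore mimic a rescue. Any average can move simply because its membership changes.

**Exercise**

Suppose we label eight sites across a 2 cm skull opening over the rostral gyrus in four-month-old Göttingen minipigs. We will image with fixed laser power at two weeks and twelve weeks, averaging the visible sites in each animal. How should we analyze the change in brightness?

**Solution**

Visibility decides who enters each average, so a changing selection can masquerade as a trend. Sites correspond to larvae, and the growing skull may alter their mix. Hiding bright sites would suggest fading, while hiding dim ones could conceal it.

In young Yucatan minipigs, remodeling buries the lateral side of this opening within 1–3.5 months, while medial cortex remains visible. For Göttingens, that direction is only a suspicion. In a pilot animal, map sites against vessels and record their distances from the rim at both visits. If the direction holds, move the injections into the medial half. Compare only sites identified both times, and extend the hole laterally to seek missing ones before scoring them as dark.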